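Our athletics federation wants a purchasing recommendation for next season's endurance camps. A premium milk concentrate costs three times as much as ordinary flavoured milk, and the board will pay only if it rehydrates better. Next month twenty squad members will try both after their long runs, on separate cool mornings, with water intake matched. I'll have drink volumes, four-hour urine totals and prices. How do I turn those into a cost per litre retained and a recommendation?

Your cost figure depends on getting the litres retained right, so add one measurement before next month. Flavoured milk is partly malabsorbed after long runs, and some athletes get diarrhoea. Intake minus urine includes their stool water among the litres you would be paying for.

Expect the concentrate to give less urine but more malabsorption. Whether it also gives enough extra stool to erase its advantage is not established, so find out in your squad.

Have everyone record each bowel movement during urine collection, with its consistency and approximate mass, and enter zero if there is none. Average the within-athlete differences in urine and in stool. If the lower-urine drink adds little stool relative to its saving, the ranking holds. Divide serving price by litres of intake minus urine, noting that omitted stool makes this a minimum cost.

If the extra stool rivals the saving, measure stool water and divide price by (intake − urine − stool water) instead. If you cannot, tell the board that the ranking is unresolved and that its condition for paying the premium has not been met.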